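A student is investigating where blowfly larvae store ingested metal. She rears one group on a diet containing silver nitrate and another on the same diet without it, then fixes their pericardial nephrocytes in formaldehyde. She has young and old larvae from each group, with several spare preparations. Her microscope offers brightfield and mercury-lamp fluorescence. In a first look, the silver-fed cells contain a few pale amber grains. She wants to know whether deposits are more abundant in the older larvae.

**Question 1. Why might counting the grains straight away mislead her?**

Silver inclusions can be so pale that they disappear against a bright field, which would lower her counts and could conceal an age difference. In fixed Drosophila garland cells, brief UV illumination makes such inclusions permanently brown, probably through reduction to metallic silver. Shielding the slides would only preserve the poor contrast, while casual fluorescence viewing would darken some cells more than others. She should aim for a deliberate, uniform exposure.

**Question 2. How can she find out whether this works in blowflies?**

The effect is a qualitative observation from another species and cell type, so she must test it. After warming up the lamp, she should photograph a spare silver-fed preparation in brightfield, then again after 5, 10, 20 and 40 seconds in total through the DAPI filter. If the grains turn brown, she should choose the shortest exposure after which they stop changing. Roughly 10 seconds works for Drosophila with a 100 W lamp, but her tissue may differ. Silver-free larvae of both ages need the same treatment and should show no brown granules. If they do show them, she cannot attribute colour to silver alone. If the grains never darken, the step offers no benefit.

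**Question 3. Assuming the test succeeds, how should she collect and interpret her images?**

She should first lock the camera settings on a developed silver-fed sample. For each field, she finds the cells in brightfield, records any fluorescent label at a standard exposure before it can bleach, and gives the timed UV dose. She then closes the shutter, takes brightfield pictures at several depths and merges them by focus stacking. Every field at both ages gets this treatment, even those that seem bare, with no overlapping exposures and no change of objective, attenuation or field diaphragm. She can then compare the abundance of visible deposits, but cannot assume that a cell twice as dark holds twice the silver.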